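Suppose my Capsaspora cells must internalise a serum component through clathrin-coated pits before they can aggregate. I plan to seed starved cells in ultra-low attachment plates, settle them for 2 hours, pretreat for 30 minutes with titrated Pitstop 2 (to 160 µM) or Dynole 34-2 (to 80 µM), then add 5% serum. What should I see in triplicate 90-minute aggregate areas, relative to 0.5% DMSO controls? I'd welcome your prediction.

Let's begin with what the camera measures, which is the footprint of cells that have gathered and stuck together. On your premise, uptake comes first. Pitstop 2 targets clathrin's terminal domain and Dynole 34-2 targets dynamin, so either should interrupt that step, and 30 minutes is a reasonable pretreatment.

What else could shrink the footprint? Dead or immobile cells also fail to aggregate, and both compounds have off-target effects, particularly at high doses. If endocytosis played no part, we might still see inhibition at the top of each series. Two unrelated scaffolds acting while cells remain healthy would be harder to explain that way. In any case, these effects push in the same direction, so they limit what the result proves without reversing our prediction.

Could anything hide the effect? Serum albumin can bind these hydrophobic compounds, and Capsaspora's targets may be less sensitive than mammalian ones. We should allow for a shift to higher doses, but the ranges extend severalfold beyond usual working concentrations, so complete escape seems unlikely.

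We should therefore see aggregate area fall with dose for both drugs. DMSO wells and low doses should show large aggregates, with smaller clusters at roughly tens of micromolar and mostly single cells or tiny clumps at the top, resembling cells without serum. The exact midpoints need measuring. To attribute the decline to endocytosis, we would check viability and run the inactive analogues, Pitstop 2 negative control and Dynole 31-2, which should leave aggregation largely intact.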